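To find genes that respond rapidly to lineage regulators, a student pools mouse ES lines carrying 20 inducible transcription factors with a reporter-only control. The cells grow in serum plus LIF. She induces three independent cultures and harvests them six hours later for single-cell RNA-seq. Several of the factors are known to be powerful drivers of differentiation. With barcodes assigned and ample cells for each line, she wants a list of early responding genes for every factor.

1. Compare each factor's cells with the controls from the existing harvest. How is this done?

Sum the raw counts for each construct within each culture. Run a standard differential expression analysis with culture as a blocking term, and control the false discovery rate. Leave the induced factor's own gene off its response list.

2. When would powerful factors drop out of such a pool, and does that affect her?

They drop out over days of induction, as their differentiating cells divide more slowly and die while undifferentiated cells multiply. For that reason, screens for pluripotency exit should be sampled at about 24 hours first. Her cells were induced for only six hours, too briefly for those differences to reshape the pool appreciably. She needs neither a new harvest nor a correction for cell loss.

3. How should she read a short list of responding genes?

Provided the factor was induced, it means that few genes changed detectably within six hours. The factor may act later, but there is no reason to suppose that its responding cells have vanished.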